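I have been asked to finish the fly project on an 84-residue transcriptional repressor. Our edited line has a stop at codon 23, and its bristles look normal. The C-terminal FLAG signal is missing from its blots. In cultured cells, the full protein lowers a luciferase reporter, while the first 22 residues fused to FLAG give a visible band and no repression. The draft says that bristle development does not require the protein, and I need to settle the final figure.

The fragment that failed to repress carries FLAG, whereas the fragment in our flies has nothing attached. Eight extra residues lengthen it by over a third and could spoil folding, binding or localization. Its band shows only that the fusion accumulates, and the fly blot cannot see anything ending before the tag. The flies might still have a fully active repressor. Evidence for this possibility is thin, resting on one plasmid-expressed protein, so I need to test ours.

1. I will list the possible products, including residues 1 to 22 and anything from downstream in-frame starts.
2. I will build a null that makes none of them. A stop at codon 2 will do if there are no downstream starts. Otherwise I will remove every in-frame start or delete the coding region, sparing overlapping genes.
3. The decisive step is to assay wild type, the exact untagged codon 23 allele, the null and empty vector side by side. Keeping the transcripts nearly identical where possible will help separate peptide effects from RNA effects.
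4. From normalized luciferase signals, I will calculate retained activity as (null − mutant)/(null − wild type). A value near zero supports loss of repression, while a value near or above one means that it survives.
5. I will trust the FLAG fragment only if it matches its untagged counterpart. Changing the tag or moving it to the other end would not settle that.
6. I will score bristles in null flies. If only the null is defective, I will check that the untagged fragment rescues it. If the null is normal too, the protein is dispensable under these conditions.

For now, the draft will say: "Truncation at codon 23 caused no detectable bristle defect under our conditions. The remaining peptide may be active, so whether the protein is required is unresolved."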